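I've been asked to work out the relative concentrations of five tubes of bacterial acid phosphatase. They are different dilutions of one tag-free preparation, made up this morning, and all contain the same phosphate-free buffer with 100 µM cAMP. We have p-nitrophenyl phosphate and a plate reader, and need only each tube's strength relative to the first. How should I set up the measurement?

Uneven ageing would be the obvious concern, but all five come from one preparation and were diluted today.

I will, though, be measuring an enzyme alongside a ligand, and a ligand's effect under one condition may not hold under another. For reasons still unknown, cAMP can stimulate an acid phosphatase at pH 5.6 and inhibit it at pH 8. If I were judging inhibitors, I would need both buffers.

But I'm comparing tubes with identical cAMP, in large excess over enzyme. Whatever it does multiplies every rate by the same factor, which cancels in my ratios.

So the ordinary assay at pH 5.6 will do. I'll add equal volumes to 50 mM acetate with 1 mM substrate, take timed 60 µL samples into 100 µL of 3 M NaOH, and read at 405 nm. Then I'll divide each blank-corrected initial rate by the first tube's.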